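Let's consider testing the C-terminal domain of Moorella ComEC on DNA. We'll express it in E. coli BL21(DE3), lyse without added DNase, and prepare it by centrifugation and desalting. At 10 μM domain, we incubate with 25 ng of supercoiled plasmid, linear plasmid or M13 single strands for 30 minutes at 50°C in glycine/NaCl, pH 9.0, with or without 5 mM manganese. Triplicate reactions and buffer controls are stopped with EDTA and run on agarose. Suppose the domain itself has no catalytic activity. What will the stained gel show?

The DNA entering this reaction meets much more than ComEC. Centrifugation removes debris and desalting removes small molecules, so the preparation is essentially soluble E. coli lysate. BL21(DE3) retains endonuclease I and other endonucleases and exonucleases, and omitting added DNase removes none of them.

Once manganese is supplied, several of these enzymes can attack the substrates. Incubation at 50°C and pH 9 will disable some, but they would have to lose nearly all activity almost immediately to spare just 25 ng of DNA. That is unlikely, and one nick suffices to relax a supercoil. EDTA added after 30 minutes only preserves the damage.

Host nucleic acids also survive desalting. They may slow cleavage and add staining, including a diffuse RNA signal low in the gel, but are unlikely to give full protection.

The gel will most likely show manganese-stimulated degradation despite the inactive domain. Supercoiled plasmid should become nicked, linear or smeared, while linear plasmid and M13 fade or smear. Buffer controls should remain intact, and reactions without manganese should be much less affected, convincingly mimicking a metal-dependent ComEC nuclease. Testing the domain requires affinity and size-exclusion purification, with an active-site mutant and an empty-vector preparation processed identically.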